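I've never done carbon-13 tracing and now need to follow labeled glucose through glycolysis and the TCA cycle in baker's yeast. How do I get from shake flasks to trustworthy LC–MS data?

Start with steady-state labeling of a prototrophic strain in minimal medium without amino acids, and rehearse with unlabeled glucose first.

- Grow triplicate flasks at 30 °C and 250 rpm with 2% glucose, using 20% uniformly labeled and 80% unlabeled. Choose 1,2-labeled glucose instead to assess the pentose phosphate pathway.
- Allow at least six doublings and harvest near OD600 0.5.
- Vacuum filter 5 mL and immediately plunge the nylon filter into 1.5 mL of 40:40:20 acetonitrile, methanol and water at −20 °C. Speed matters because intermediates turn over in seconds. Extract for 15 minutes, spin cold and store at −80 °C.
- Use polymeric zwitterionic HILIC with acetonitrile and 20 mM ammonium carbonate near pH 9, with high-resolution negative-mode detection. Confirm retention times with standards, especially for hexose phosphates and citrate versus isocitrate.
- Integrate every isotopologue and correct for natural abundance and tracer purity with IsoCor. Run extraction blanks, and check that unlabeled controls correct to nearly zero enrichment.

Two harvests a doubling apart should give matching patterns. For rates, switch to fully labeled glucose, sample from about ten seconds to an hour, and measure pool sizes too.

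Expect little TCA cycling, because high glucose represses respiration. If respiration is your main interest, use a glucose-limited chemostat at about 0.1 per hour.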